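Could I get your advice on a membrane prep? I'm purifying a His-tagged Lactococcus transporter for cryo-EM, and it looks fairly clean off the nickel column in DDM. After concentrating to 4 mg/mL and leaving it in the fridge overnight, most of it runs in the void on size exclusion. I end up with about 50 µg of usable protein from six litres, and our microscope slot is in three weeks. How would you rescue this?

I'd run size exclusion straight after the nickel column, concentrate only the peak and freeze grids that day. The likeliest problem is holding concentrated protein overnight in imidazole and accumulated DDM, followed by lipid loss, then protein that was already aggregated.

To distinguish these, run small portions of fresh eluate immediately, after concentrating, and after a night left dilute. If concentrating does the damage, desalt first and use a 100 kDa cutoff with short spins, mixing between them. If dilute protein deteriorates, exchange on the resin into 0.01% LMNG or 0.02% GDN, and try adding lipid or a known ligand. If fresh eluate is already in the void, solubilise for just an hour at 4 °C with 10% glycerol, and try gentler induction.

Spend week one on these tests, week two on scaling up and freezing, and keep week three for a repeat. Leave glycerol out of the final column buffer. If detergents fail, reconstitute fresh eluate into nanodiscs, which often give good grids at around 1 mg/mL.

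Even your present yield could cover the session, since 50 µg is about 15 µL at 3 mg/mL, or four to five grids. If it won't tolerate that concentration, try graphene oxide or thin carbon supports at roughly 0.1 mg/mL.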